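Dead larvae seem to prove that flies cannot develop without salivary glands, when the killing gene was aimed there by a "gland-specific" genetic switch. Yet glandless larvae can pupariate on soft food. The switch probably fires in vital organs too. Any tool named for one site can produce effects from sites left out of its name.

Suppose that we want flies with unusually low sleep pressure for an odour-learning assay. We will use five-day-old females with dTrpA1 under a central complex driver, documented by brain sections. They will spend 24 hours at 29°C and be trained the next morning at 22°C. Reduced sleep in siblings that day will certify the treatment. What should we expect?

Expect extra sleep in the warmth if the driver works, and possibly less afterwards, but don't assume that this certifies anything. The driver is our switch, the central complex is its advertised site, and the ventral nerve cord is the territory left out. Like the larval deaths, the lost sleep could arise elsewhere, and we would attribute learning differences to a well-rested state that we never demonstrated.

Brain neurons can induce sleep while other cells in the same driver, probably in the cord, produce the later reduction. Only one driver supplies the evidence, so ours could go either way. Gland work calls for changing the driver, but here we can subtract the suspect region.

1. Prepare the cross with and without tsh-Gal80, including parental controls.
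2. Confirm that GFP leaves the cord and stays in the target.
3. Test whether Gal80 changes sleep during heating and, separately, during recovery.
4. If induction is comparable but the reduction disappears, stop using that reduction as evidence of low sleep pressure.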